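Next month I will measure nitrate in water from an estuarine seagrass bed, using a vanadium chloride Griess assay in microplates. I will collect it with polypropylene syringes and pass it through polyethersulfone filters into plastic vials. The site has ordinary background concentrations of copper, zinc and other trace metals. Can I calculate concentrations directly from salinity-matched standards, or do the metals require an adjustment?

Your standards are sufficient. The vanadium assay reads low once copper reaches a few micromolar, which matters when samples are drawn through a copper antifouling filter. Yours will touch only plastic, and ordinary ambient copper lies far below that level. Run blanks and standards alongside the samples, give them all the same incubation, and subtract separately measured nitrite to obtain nitrate alone. Read the concentrations from your calibration curve and report them without a copper correction.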